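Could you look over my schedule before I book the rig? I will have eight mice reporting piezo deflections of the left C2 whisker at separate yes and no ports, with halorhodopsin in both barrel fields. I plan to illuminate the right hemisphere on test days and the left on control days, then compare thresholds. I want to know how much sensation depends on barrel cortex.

Your control days need testing in their own right. Ipsilateral silencing increases yes reports, even on blanks, while contralateral silencing decreases them, so your comparison would inflate the deficit. Results vary from lab to lab, so build in this check.

On both kinds of day, leave the laser off for a random half of trials and compare against those. Include blanks and near-threshold deflections. Record to confirm suppression, and schedule a day with visible light blocked from the brain.

If left-sided light shifts reports, map and illuminate both barrel fields together, using 30 mW per fibre over thinned skull throughout each trial. This largely cancels the bias, which you should verify.

Show response curves, false alarms and d′ = z(hit rate) − z(false-alarm rate), since neither threshold nor fitted slope reliably isolates sensitivity. Expect contralateral silencing to lower near-threshold d′ as well. Train additional mice with reversed ports to separate answer bias from lick direction.

Keep the label "control" only if yes reports and false alarms hold steady with narrow intervals. Book time for bilateral sessions now.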